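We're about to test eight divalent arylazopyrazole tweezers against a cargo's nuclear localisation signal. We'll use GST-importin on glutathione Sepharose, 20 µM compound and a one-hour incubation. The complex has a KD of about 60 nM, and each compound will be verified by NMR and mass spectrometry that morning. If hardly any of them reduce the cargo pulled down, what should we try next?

Degraded stocks are the usual suspect, but your same-day analysis covers that.

I would look at the large amount of solid sharing a tube with your dilute compounds. Materials chosen just for collecting things can bind them through numerous weak contacts, and unevenly from one molecule to another. When fish mucus is sampled, cotton lowers the readings for certain immune proteins, probably by holding on to them. Your beads could similarly withhold tweezer from the cargo, and you would abandon compounds that work.

Divalent photoswitch-linked tweezers can indeed stick to glutathione Sepharose, so change the assay before redesigning them. Persistent yellow on bait-free beads, or extra cargo retained there with compound, disqualifies the pull-down. Move to fluorescence anisotropy with 50 nM Cy5-labelled signal peptide in PBS. Give it 20 µM tweezer before any importin, since a complex this tight may not be displaced. Titrate importin from a stock containing the same peptide and compound concentrations, and pursue the compounds with the largest reproducible rise in apparent KD over solvent.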